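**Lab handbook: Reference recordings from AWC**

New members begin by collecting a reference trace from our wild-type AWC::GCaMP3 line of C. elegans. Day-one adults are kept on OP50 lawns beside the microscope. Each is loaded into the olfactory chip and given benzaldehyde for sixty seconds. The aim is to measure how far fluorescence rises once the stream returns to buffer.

1. Hold the worms on a food-free plate before loading. Feeding can switch the removal response off, so expect a mean ΔF/F₀ near zero from adults taken straight from OP50.
2. Try 0, 15, 30, 60 and 120 minutes with separate animals, because the necessary wait is unknown. Adopt the shortest that reliably gives peaks above buffer-only switches.
3. Log and match the time off food, counting chip time, since deprivation continues there.
4. Check the zero-minute group yourself. Findings differ between labs, and fed worms may not be silent everywhere.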